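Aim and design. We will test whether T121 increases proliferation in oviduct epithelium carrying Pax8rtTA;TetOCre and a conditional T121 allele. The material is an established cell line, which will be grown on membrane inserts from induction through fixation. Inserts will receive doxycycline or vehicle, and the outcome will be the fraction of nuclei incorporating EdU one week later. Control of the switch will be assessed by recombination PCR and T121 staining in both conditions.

Validation and analysis. Living mice with this genotype need additional tissue checks, because the driver recombines in thymic epithelium without induction and the animals develop fatal thymic overgrowth. This experiment takes place entirely in cultured oviduct cells, so no thymus can affect its outcome or duration. The proposed checks are therefore sufficient.

We will confirm that doxycycline cultures have recombined and express T121, and that vehicle cultures remain uninduced. We will then score EdU blind to treatment, average inserts within each independent run, and report the paired difference with its confidence interval.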